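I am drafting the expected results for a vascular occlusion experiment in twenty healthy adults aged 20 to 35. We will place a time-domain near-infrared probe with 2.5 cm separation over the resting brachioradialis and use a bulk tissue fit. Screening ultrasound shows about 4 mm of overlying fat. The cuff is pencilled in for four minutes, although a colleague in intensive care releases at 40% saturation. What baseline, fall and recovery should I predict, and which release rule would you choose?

Predict a fall of about 4 percentage points per minute and keep the fixed duration.

The choice of reference matters most. Clinical continuous-wave monitors can fall at roughly 11 points per minute. Borrowing that figure, calculating from muscle oxygen consumption, or assuming that deeper sensing means faster desaturation can overstate your slope about 2.5-fold. Your bulk fit mixes muscle with less active skin and fat, while continuous-wave algorithms assume scattering properties. Either might contribute, but the cause is unproven.

1. Use values for your instrument type, spacing and muscle. Expect a baseline near 70% and an initial fall commonly between 3 and 5 points per minute.

2. Calculate minimum = baseline − rate × duration. That gives 58% at three minutes and 54% at four, provided the early slope persists. After release, expect a rise of about 1 point per second and then an overshoot.

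3. Do not adopt your colleague's threshold without piloting it. Reaching it would take (70 − 40) / 4 = 7.5 minutes.

4. Mark the brachioradialis carefully and keep each fat measurement, since neighbouring muscles can differ by around a point per minute.

5. Run a few pilot sessions and update the forecast. Fit the decline over the first minute and the recovery from release until the trace crosses baseline.

6. Verify that the finger pulse or flow signal vanishes. A gentle decline alone is no reason to suspect the cuff.

7. If you later add data from the intensive care monitor, first obtain paired recordings and plot difference against mean across the whole test. A small average bias can hide saturation-dependent disagreement that an offset cannot fix. Look for clipping at the display limits too.

These expectations rest on limited evidence in young adults. They do not show which technology is more accurate or that every continuous-wave device reads steeper. Exercise, other sites, wider spacing or layered fits would need separate reference values.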